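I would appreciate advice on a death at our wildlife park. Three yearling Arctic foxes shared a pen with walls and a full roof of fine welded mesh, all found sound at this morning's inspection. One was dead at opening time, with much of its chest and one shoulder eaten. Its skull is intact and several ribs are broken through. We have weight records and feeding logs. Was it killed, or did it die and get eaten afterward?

Most people would first skin the carcass and look for wounds that bled, and that is the right approach here. It can fall short where eagles reach foxes, because feeding removes talon wounds from the neck and shoulders, sometimes leaving feathers in the fox's mouth as the only clue. Your sound mesh roof excludes an eagle, so a routine necropsy will do.

Chill the body and photograph the damage. Have your veterinarian skin it, concentrating on the throat, neck and muzzle. Paired canine punctures with crushing and surrounding hemorrhage indicate bites during life, and their spacing can be compared with the pen mates' teeth. Torn tissue and broken ribs without bleeding are consistent with later feeding.

Then assess fat reserves against your records, and sample the remaining organs for disease. Report a killing by a pen mate if there are severe bites that bled. If there are none and the organs offer no explanation, leave the cause undetermined. Meanwhile, check both survivors for injuries and illness.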